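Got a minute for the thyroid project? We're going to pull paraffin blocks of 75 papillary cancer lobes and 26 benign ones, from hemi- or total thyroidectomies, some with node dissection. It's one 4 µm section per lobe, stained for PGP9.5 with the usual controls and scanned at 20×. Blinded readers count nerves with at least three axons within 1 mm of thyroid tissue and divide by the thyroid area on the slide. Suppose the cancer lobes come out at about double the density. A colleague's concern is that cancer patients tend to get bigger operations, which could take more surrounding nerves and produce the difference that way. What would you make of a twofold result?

For a bigger operation to inflate this count, the extra nerves it removes must reach the slide and lie within 1 mm of thyroid tissue. At surgery, a lobe is freed along essentially the same capsular plane in a hemithyroidectomy and a total thyroidectomy. The total operation adds the other lobe, which contributes nothing to a section of the first. Node dissection removes more nerves, but that tissue usually goes into separate blocks and mostly lies beyond the counting boundary.

The remaining route is the thin rim itself. A close dissection might leave part of that millimetre in the patient, whereas a wider excision retains it. As a rough illustration, if half the nerves counted in benign lobes lie in the rim, cancer specimens would need three times as much nerve-bearing rim to double the total. That could happen in an occasional locally invasive case, but is unlikely across routine papillary cancer resections.

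At blocking and sectioning, most nerves are left behind, but the same section thickness, stain and three-axon threshold apply to both groups. The last step is division by thyroid area, where large benign nodules could dilute the count by adding tissue with few nerves and relatively little edge. For similarly shaped sections, halving the ratio of edge to area takes about four times the area. Cassette size limits such differences, and the recorded areas and scans will show whether the groups are grossly mismatched.

A twofold result is therefore best read as a real association between papillary cancer and higher nerve density in and immediately around the sampled thyroid, with extent of surgery an unlikely explanation. Comparing cancer and benign lobes within the same operation type, leaving out node dissections, would answer the colleague directly, and the difference should largely persist. It would not by itself show that the cancer caused new nerves to grow.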